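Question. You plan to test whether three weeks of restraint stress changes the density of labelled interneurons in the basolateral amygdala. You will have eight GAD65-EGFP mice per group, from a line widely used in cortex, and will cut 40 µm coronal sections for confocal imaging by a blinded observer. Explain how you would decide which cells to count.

Model answer. Counting by fluorescence alone would export a one-marker definition to a new population. Markers seem exclusive partly because of what was absent when they were validated. In Listeria, a PCR pattern usually read as lineage I also occurs in some lineage III strains, inflating lineage I counts in fruit packinghouses where those strains live.

Here, any excitatory neurons expressing EGFP would inflate interneuron density. A change in their labelling could be mistaken for a stress effect on interneurons, while stable labelling would make a real loss look proportionally smaller.

About a third of this line's green cells in the basolateral amygdala do appear to be principal neurons. The estimate is rough and the cause unknown, so I would not assume the same share in both groups. I would stain sections from every mouse for CaMKII alongside interneuron markers, ideally confirming with Slc17a7 and Gad1 hybridization. Interneuron markers alone would let principal neurons pass as unclassified interneurons. I would then give separate densities for confirmed inhibitory, excitatory and unresolved green cells, and check whether the stress comparison holds with the unresolved cells included.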